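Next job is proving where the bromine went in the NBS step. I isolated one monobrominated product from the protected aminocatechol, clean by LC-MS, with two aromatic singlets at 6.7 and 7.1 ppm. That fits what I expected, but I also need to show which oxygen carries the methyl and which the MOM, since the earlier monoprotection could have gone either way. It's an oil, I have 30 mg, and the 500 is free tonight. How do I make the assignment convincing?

Run NOESY, HSQC and HMBC tonight, along with proton and carbon spectra. The NOEs show which ring proton each ether sits beside, and HMBC places those protons relative to bromine and nitrogen.

Use about 20 mg in 0.6 mL of acid-free CDCl3, or DMSO-d6 if you need a sharp NH. Start with a 500 to 800 ms NOESY mixing time and an HMBC optimised for 8 Hz.

Your two singlets support para protons. The methoxy should show an NOE to one, and the MOM methylene, near 5.2 ppm, to the other. In HMBC, the methoxy and methylene protons each identify their own oxygen-bearing ring carbon.

You then need an independent anchor, because either isomer gives that pattern. Each ring proton correlates strongly to the carbons three bonds away. The proton beside nitrogen therefore sees the brominated carbon, usually around 100 to 115 ppm, while the proton beside bromine sees the more downfield nitrogen-bearing carbon. Two-bond peaks can appear too, so confirm with an NOE from the NH or nitrogen substituent. Whichever ether shares an NOE partner with that group is meta to nitrogen.

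If key signals overlap, rerun in benzene-d6. If it's still ambiguous, make a crystalline derivative, such as a 4-nitrobenzamide of the free amine, for X-ray analysis.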